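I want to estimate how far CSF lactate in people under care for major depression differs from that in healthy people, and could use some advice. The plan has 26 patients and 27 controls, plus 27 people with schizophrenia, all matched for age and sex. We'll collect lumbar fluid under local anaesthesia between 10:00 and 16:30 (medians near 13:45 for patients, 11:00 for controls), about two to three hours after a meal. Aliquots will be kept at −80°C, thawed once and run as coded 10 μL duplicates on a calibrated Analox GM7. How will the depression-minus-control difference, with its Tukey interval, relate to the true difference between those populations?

The clearest imbalance in your plan is that patients are sampled nearly three hours later than controls. Any daytime drift in lactate would enter the difference, and the Tukey interval wouldn't account for it. However, the best-established daily change in brain lactate accompanies sleep and waking, and both groups will be well into their waking day. Lumbar fluid also smooths brief fluctuations, and you have matched the time since eating. Against a typical concentration of about 1.5 mM, producing a spurious 0.2 mM difference would take a drift of roughly 5% per hour. I'd expect much less, perhaps a few hundredths of a millimolar over the whole gap.

Medication and reduced activity could also affect lactate. They would complicate a claim about depression itself, but you are asking about people under care, so they are part of the difference you want to measure. Frozen storage, a single thaw and coded runs on the same analyser give no reason to expect a group-specific measurement error.

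Your estimate should therefore be approximately centred on the true population difference, assuming reasonably representative recruitment. If the between-person standard deviation is roughly 0.2 to 0.3 mM, the standard error will be about 0.055 to 0.08 mM, and the 95% Tukey interval will extend about 0.13 to 0.20 mM either side. Because it protects all three comparisons, it will be slightly conservative for this one, with about 98% coverage when the groups have similar spreads. A small real difference could easily leave zero inside it. You can add collection time as a sensitivity analysis, but I would expect little change and would proceed as planned.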